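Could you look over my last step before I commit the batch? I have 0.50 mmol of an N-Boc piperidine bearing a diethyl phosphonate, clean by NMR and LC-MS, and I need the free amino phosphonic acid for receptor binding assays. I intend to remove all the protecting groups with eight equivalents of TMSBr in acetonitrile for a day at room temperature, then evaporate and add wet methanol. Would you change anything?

Cleaving those esters releases two equivalents of ethyl bromide, which can ethylate your newly exposed piperidine even at room temperature without base. Evaporation comes too late to prevent this.

Before the TMSBr, add both dry 3-mercaptopropyl silica (1.5–2.0 mmol of thiol) and triethylamine (1.5–2.0 mmol). The base presumably helps the thiol capture ethyl bromide, but alone it could worsen alkylation. Filter before evaporating, then hydrolyze and desalt.

These amounts are starting points, so try a small portion first and check the desalted product for N-ethyl methylene protons near 3.2 ppm.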